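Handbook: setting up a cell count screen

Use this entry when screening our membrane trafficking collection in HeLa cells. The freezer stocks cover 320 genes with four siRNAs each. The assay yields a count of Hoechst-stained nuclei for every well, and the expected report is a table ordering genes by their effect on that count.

1. Combine a gene's four siRNAs in equal parts, at 20 nM altogether. Giving each its own well quadruples the plates, and their average may be no more reproducible.
2. Run the collection twice, independently. Duplicates expose technical failures, but extra repeats cannot remove sequence-specific bias, the dominant error.
3. Compute y = log2(count + 1) and z = (y − median)/(1.4826 × median absolute deviation) over each plate's library wells. This makes plates comparable, provided most genes are inactive.
4. Order genes by mean z, so that both runs count equally.
5. Put spare wells into unused sequences, one per well, beginning with the strongest genes. Matching duplicates can share an off-target effect.
6. Check the format before adopting it, because experience elsewhere is mixed. Screen some genes as both pools and singles, equally replicated, and correlate their scores with the mean of another supplier's siRNAs. Expect weak agreement, and stay with pools unless a bootstrap over genes clearly favors singles.
7. Keep siRNAs apart for seed analysis, which needs individual results.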